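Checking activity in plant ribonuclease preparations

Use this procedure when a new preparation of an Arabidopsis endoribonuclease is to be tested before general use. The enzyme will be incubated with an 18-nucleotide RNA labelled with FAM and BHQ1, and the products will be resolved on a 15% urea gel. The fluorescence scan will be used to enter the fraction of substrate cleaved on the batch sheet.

The intact substrate carries a quencher but is being measured inside a gel. One 12-nucleotide FAM–BHQ1 RNA is known to stay over half as bright as its product on 20% denaturing gels in 1× TBE. Check for similar behaviour with this longer probe and different gel.

1. Include enzyme-free and inactivated-enzyme lanes, so bands can be assigned by mobility.
2. Sample a digest from zero to its plateau, to relate substrate lost to product gained.
3. Load equally, omit stain and subtract background, so intensities are comparable.
4. Divide final product intensity by the fall in intact intensity. With linear detection, this gives their relative brightness, f.
5. Calculate P/(P + f × S) from product signal P and intact signal S. Assuming too much quenching understates activity, while ignoring quenching overstates it.
6. Confirm that the denominator holds roughly steady, since it represents total probe.

The cause of the bright intact band is unsettled. BHQ1 may be altered during the run, or the RNA may simply be stretched out. The steps hold either way, so enter the fraction calculated with your measured f.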